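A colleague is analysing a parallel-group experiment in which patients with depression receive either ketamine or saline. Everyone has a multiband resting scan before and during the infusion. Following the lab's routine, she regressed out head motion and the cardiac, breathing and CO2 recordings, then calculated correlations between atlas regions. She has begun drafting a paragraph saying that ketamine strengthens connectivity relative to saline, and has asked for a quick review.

That paragraph should wait, because another clean-up could reverse it. Ketamine can add spatially structured artefacts that escape even excellent recordings and look like stronger coupling. The saline group cannot cancel noise that only the drug produces. Physiological or tissue regression may show mainly increases where spatial independent component analysis (ICA) leaves mainly decreases.

She should run ICA on each scan, check the noise labels in both arms, and remove those time courses in the same regression as her existing terms. She should also fit tissue-only and ICA-only models, both with motion terms. For each, she should compare atanh(r_during) − atanh(r_before) between arms, with false discovery rate correction.

To check the cost of extra regressors, she should scramble the Fourier phases of every ICA and physiological regressor until each has |r| < 0.1 with its original, then add them to the tissue model. Reproducing the ICA result that way would suggest nonspecific signal loss.

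The combined model should lead, with all versions shown and disagreements labelled pipeline-dependent, since ICA may remove neural signal too.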